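A crisp band just above the predicted mass can be the strongest thing on a membrane protein's blot and still be an artifact. I would have called it the sugar-bearing form, but I read that warming in the detergent SDS can clump most of the protein into just such a band.

My other reading concerns joining amino esters by long heating with base. Pure starting materials can emerge as mixed isomers of identical mass, probably because base briefly removes protons at their stereocentres. Both procedures create variety that the starting material never had.

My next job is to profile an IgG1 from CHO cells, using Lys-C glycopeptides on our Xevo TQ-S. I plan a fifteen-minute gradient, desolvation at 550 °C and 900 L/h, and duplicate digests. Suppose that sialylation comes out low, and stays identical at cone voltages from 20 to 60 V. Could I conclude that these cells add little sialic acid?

I would be inferring what a fragile molecule was from what remains after rough handling. Whenever handling alters molecules, the original is undercounted and its relatives gain. My hot source corresponds to the warm detergent, and glycopeptides stripped of sialic acid to the false band. I might blame the cells for damage that probably occurs in the drying spray.

Comparing harsh and gentle treatments would help, but only if I vary what does the harm. On this instrument, that means desolvation temperature, gas flow and, to a lesser degree, capillary voltage. My flat cone series would leave fragmentation entirely possible.

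I'll separate the native smaller form chromatographically, then measure parent area P and desialylated area D at the parent's retention time. I'll run a factorial design around 400 °C, 400 L/h and 3 kV, with replicated center points, and remeasure the antibody where D/(D + P) is minimal and signal is adequate.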